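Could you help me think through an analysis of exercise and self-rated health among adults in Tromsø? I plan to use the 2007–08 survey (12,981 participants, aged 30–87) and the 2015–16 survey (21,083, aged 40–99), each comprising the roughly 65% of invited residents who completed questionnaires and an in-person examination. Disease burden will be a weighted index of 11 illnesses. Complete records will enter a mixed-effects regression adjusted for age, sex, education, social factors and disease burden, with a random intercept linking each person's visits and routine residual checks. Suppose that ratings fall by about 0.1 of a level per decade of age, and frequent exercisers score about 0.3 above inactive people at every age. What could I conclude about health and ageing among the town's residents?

A resident's health reaches the final coefficient only if that person attends an examination and completes every item. Frail, housebound and seriously ill people are lost at both steps, especially at older ages. As a rough illustration, if absentees rate themselves 0.5 lower and make up 60% of the oldest group, its mean is inflated by 0.3, equivalent to three decades of the reported decline. Younger absentees are more often simply busy, so the bias probably flattens the slope. Random intercepts cannot recover people who never attended.

More is left behind in the regression. Accumulating illness is a major route by which ageing lowers health, and adjusting for disease burden removes that part. The remaining slope compares older and younger people with equal recorded disease.

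The result therefore shows that, among attenders with similar disease burden and other covariates, ratings fall about 0.1 per decade and exercisers stand 0.3 higher. The decline among all residents is probably steeper. The constant gap gives no evidence that exercise slows it, and may partly reflect health permitting exercise. Describing the town requires a model without disease adjustment, weighting for participation using registry data where available, and sensitivity analyses assigning poorer health to absentees.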